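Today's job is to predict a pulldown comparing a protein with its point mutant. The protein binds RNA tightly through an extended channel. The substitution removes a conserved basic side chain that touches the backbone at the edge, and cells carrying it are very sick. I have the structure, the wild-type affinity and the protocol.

Sick cells tempt me to predict an empty lane, but that residue could matter for other reasons. What contacts are left? Nearly all of them. How do the reagents compare with Kd? They are micromolar against nanomolar, so even tenfold weaker binding would load the beads almost fully. Unless the mutant misfolds or escapes much faster in the washes, I expect a similar or slightly lighter band. Others' findings are uneven, and matching bands would not prove matching affinity, so I will follow up with a gel-shift titration.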